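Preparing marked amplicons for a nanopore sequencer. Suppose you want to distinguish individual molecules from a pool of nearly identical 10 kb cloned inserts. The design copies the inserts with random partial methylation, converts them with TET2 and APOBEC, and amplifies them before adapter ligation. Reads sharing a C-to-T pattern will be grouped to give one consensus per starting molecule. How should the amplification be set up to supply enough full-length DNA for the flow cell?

Check first that the PCR after conversion contains 5-methyl-dCTP. Protocols can easily omit it because its marking job is done. With standard dNTPs, converted templates of around 10 kb give scant product or none, which is readily mistaken for DNA damage. With the methylated nucleotide they amplify efficiently. The reason is unknown, and the effect has only been observed in passing at one human region, so confirm it on your inserts.

Work through the preparation in this order.

1. Generate the marked copies by PCR with a 1:1 mixture of dCTP and 5-methyl-dCTP. About 40–60% of cytosines will be methylated at random.
2. Retain some unconverted product and sequence it for later recovery of the original bases.
3. Treat the remainder with TET2 to protect methylated positions, then with APOBEC to deaminate all the others.
4. Choose nested primers at sites that are largely unaffected by conversion on one strand. Select a long-range polymerase that reads through uracil and incorporates the modified nucleotide.
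5. Divide one converted sample in two. Give one reaction standard dNTPs, and replace part of the dCTP in the other with 5-methyl-dCTP. Half is a first thing to try, as no optimum is established for this PCR. Keep total cytosine nucleotide, magnesium and the cycling program the same.
6. Run both on a gel and compare the bands at full length.

The additive leaves the identifying patterns intact, since methylcytosine pairs with G, but its influence on polymerase errors has not been settled. The product will also carry artificial methylation. Nanopore signals are sensitive to methylation, so check that your basecalling handles this material, and do not interpret methylation calls as biological.

When both lanes are empty, investigate template integrity, primers and polymerase. When the ordinary reaction is at least as productive, omit the additive. When the supplemented reaction gives more full-length DNA, use it for the preparation.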